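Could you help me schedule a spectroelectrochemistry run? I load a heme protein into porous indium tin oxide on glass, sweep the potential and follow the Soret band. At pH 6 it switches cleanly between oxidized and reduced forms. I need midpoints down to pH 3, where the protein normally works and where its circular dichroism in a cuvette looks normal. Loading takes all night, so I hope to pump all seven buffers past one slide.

Load several slides, because the first strongly acidic buffer could finish a film for good. Your cuvette spectrum describes dissolved protein. Bound protein may change structure at the same pH and stop exchanging electrons, even while the slide stays colored. Support for this is narrow and comes from other surfaces, so measure the limit on your oxide.

1. Record everything you most need at pH 6. Also check that a bare slide tolerates your buffers.
2. Assign a freshly loaded slide to each lower pH, moving down about half a unit at a time. Measure it at pH 6, at its target, and at pH 6 again.
3. Divide the final reduced-minus-oxidized absorbance change by the initial one, or use baseline-subtracted voltammetric peak areas. Total absorbance will mislead you because it includes inactive protein. Compare the ratio with that of a slide given the same pumping and timing at pH 6 throughout. This comparison decides which pH values you can use.
4. When switching collapses, assume it may never return. Fit no midpoint to what remains, and retire any slide that fails to recover.
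5. Examine dissolved protein in the failing buffer by circular dichroism and visible absorption. Repeat the electrode run behind a dialysis membrane, then with extra salt. If the solution spectra are intact and neither retention nor charge screening helps, suspect the surface.
6. Use surface infrared spectroscopy, if your substrate permits it. Lost amide bands suggest departure, while shifted bands suggest altered protein. Reorientation also shifts bands, so read them together with the switching signal.
7. Below the limit, try preincubating with a redox partner that tolerates the oxide, trapping both under a membrane and sweeping at about 2 mV/s. Run each protein alone, a non-partner and a redox-inactive variant as controls. A mediated peak demonstrates electron transfer, but its position depends on kinetics and cannot supply your missing midpoint.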